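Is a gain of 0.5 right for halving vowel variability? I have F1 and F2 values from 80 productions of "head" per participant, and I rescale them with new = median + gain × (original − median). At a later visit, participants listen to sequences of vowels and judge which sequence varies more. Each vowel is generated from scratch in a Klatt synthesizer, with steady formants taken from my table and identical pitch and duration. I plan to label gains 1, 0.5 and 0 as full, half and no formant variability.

Yes, use 0.5 and keep those labels.

Gain settings become misleading when software shifts real speech as it is spoken. It must estimate the incoming formants and filter the voice to move them, and errors in those operations can be comparable to the natural deviations. A substantial part of the variability can then survive even at gain 0, so the gain has to be chosen from re-measured output.

Your vowels, however, are generated from scratch. The numbers in your table set the synthesizer's resonators directly, and there is no incoming formant to locate and cancel. Any error in your original measurements is simply part of the table and gets scaled along with everything else. At gain 0, every token has the same formants.

You can build the stimuli in the ordinary way.

1. Remove obvious mismeasurements from the source table, and calculate each participant's median F1 and F2.
2. Apply your formula to both formants at each gain. With a median F1 of 600 Hz, a token at 640 Hz becomes 620 Hz at gain 0.5 and 600 Hz at gain 0.
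3. Synthesize the tokens, holding bandwidths, higher formants and source settings constant, and match their levels.
4. Use the same source tokens across conditions, and counterbalance presentation order.
5. Listen through for clicks or clipping, as you would with any stimulus set.
6. Analyze the judgments against the gains you specified.

In your methods, state the scale on which you applied the formula. If it was hertz, gain 0.5 halves each deviation in hertz, which halves the standard deviation and quarters the variance. Whether that sounds half as variable is a separate perceptual question, but the labels correctly describe your stimuli, and you do not need a pilot to calibrate the gain.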